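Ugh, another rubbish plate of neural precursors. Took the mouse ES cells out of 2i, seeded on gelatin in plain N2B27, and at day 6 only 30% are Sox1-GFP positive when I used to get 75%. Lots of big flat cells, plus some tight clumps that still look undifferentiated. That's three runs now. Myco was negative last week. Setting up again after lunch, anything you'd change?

My first bet is plating density and uneven seeding, since sparse cells tend to flatten while clumps stay undifferentiated. Here's what I'd change, likeliest cause first.

1. Dissociate to single cells, wash out the 2i thoroughly and seed at 0.5, 1 and 1.5 × 10⁴ live cells per cm². Rock the plate rather than swirling, and feed every day or two.

2. Make fresh N2B27, with different N2 and B27 lots if you can borrow them. Three failures running could easily be one tired supplement, especially if you opened it just beforehand. Check that the B27 is your usual version, with or without vitamin A.

3. Thaw an earlier vial today in case the culture has drifted, and give it two or three passages before testing.

This afternoon, run the three densities in both old and fresh medium on one six-well plate. If one density works in both, it was seeding, and if only fresh medium works, it was the medium. If everything is poor, switch to the new thaw. Add a laminin-coated well on a spare plate if attachment has been patchy.

You should see GFP coming up by day 3 or 4, so you can pick the winner without waiting for day 6.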